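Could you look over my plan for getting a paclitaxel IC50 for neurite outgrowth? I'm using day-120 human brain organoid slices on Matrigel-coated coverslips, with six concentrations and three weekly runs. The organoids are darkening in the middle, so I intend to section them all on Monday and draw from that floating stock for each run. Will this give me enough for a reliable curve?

Your curve depends on slices attaching, and stock floated for days or weeks may not attach even in vehicle wells.

Allocate intact organoids to each run instead. Section each group on its plating day, incubate the slices for 1–3 hours, and put them straight onto coverslips. Tolerate the dark middles, since necrotic tissue generally drops away and the remaining ring can still anchor and sprout. Confirm attachment before dosing.

No firm time limit is known, so before permitting any storage, compare stored and newly cut slices from one batch.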